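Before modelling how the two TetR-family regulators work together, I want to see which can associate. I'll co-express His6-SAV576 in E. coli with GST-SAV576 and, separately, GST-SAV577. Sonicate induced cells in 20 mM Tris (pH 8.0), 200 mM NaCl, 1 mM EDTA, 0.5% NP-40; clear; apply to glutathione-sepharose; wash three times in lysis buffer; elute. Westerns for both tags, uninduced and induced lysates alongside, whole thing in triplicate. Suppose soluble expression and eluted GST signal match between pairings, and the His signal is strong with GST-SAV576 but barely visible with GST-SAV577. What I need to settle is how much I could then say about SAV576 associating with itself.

His6-SAV576 could reach the eluate by binding its fusion partner or by sticking to GST or the resin. If stickiness explained it, both pairings should retain similar amounts, since they share the tag, beads and washes, with matched soluble protein and bait recovery. The barely visible signal with GST-SAV577 therefore puts a ceiling on that background, far below the signal with GST-SAV576.

I could say confidently that SAV576 associates with itself under these conditions, and co-purifies with itself much more readily than with SAV577. The pull-down doesn't count subunits, but it fits the usual TetR-family homodimer, which is how I'll represent SAV576 in the model.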